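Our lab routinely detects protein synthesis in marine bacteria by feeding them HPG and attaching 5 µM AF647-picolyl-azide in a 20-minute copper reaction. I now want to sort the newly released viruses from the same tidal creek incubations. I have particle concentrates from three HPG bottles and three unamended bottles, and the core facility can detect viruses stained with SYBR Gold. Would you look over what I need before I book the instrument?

Change the labeling conditions before you book. A virion holds far less protein than a bacterium, so a recipe that lights up cells may leave viruses indistinguishable from your blanks. Cut the dye fiftyfold, to 0.1 µM, and extend the reaction to six hours under argon. Scarce dye probably sticks less but reacts more slowly, and removing oxygen keeps the copper active and should protect DNA.

Give all six concentrates three washes on 100 kDa filters, using PBS passed through 0.02 µm. With argon-bubbled solutions, bring each to 250 µL containing that dye plus fresh sodium ascorbate and aminoguanidine at 25 mM each, THPTA at 2.5 mM and CuSO₄ at 0.5 mm, meaning millimolar. Incubate in nearly full, closed tubes, dark and at room temperature. Filter away the reagents, counterstain, refrigerate and sort within 12 hours, letting the unamended samples define the AF647 threshold against side scatter.

Some waters may not need so long. Check yours by running labeled and unamended aliquots at both 30 minutes and six hours, with detector settings unchanged.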